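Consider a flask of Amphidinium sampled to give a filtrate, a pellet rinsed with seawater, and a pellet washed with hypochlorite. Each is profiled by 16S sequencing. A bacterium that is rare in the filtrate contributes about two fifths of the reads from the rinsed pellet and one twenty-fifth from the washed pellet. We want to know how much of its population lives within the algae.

Dividing the shares suggests that a tenth lives inside, but this confuses location with DNA survival. Let I and E be its internal and external copies, s the internal survival fraction, and T and U total bacterial copies before and after bleaching. Assuming complete surface removal, the shares are (I + E)/T and sI/U, so:

Bleached-to-rinsed ratio = [I/(I + E)] × s × T/U.

Internal damage is unproven, leaving s unknown, and E may include an endosymbiont's extracellular stage. Therefore, report both shares as showing close association, with location unresolved pending taxon-specific imaging.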